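A mouse fetus with two good copies of Dio3 can still be underweight, with its palate unclosed, if its parents each carry a disabled copy. Altered hormone exposure may be responsible. Use that fetus as the standard, and its mutant littermates seem less affected. Whatever a control suffers alongside the test subject gets cancelled.

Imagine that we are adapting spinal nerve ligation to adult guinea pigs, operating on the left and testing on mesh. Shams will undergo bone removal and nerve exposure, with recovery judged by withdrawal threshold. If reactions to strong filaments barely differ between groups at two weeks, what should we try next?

Our groups have an operation in common, as those fetuses have a pregnancy. If it sensitises both, the difference shrinks, and we might abandon a working model.

In rats, sham surgery with transverse process removal can leave the operated-side paw hyperalgesic at two weeks, although thresholds and weight bearing are normal. That finding isn't universal, and guinea pigs need their own check. So include naive animals, and grade response intensity before surgery and at the endpoint, continuing well above threshold with forces suited to the species. Compare the change in area under that upper curve between sham and naive groups. If shams show an excess, repeat the comparison at four weeks, when it may have faded.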